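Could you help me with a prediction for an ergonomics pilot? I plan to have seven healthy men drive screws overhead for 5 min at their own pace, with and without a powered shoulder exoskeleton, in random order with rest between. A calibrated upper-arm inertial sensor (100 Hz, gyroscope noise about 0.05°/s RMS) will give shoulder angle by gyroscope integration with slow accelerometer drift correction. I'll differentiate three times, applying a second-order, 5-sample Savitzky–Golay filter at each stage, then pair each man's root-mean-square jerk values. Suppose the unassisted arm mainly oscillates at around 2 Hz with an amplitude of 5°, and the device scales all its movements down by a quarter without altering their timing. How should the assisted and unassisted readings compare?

I'll start at the arm. A 5° oscillation at 2 Hz has a peak angular jerk of 5 × (4π)³, about 9,900°/s³, or 7,000°/s³ RMS. Shrinking the movement by a quarter with unchanged timing shrinks every derivative by a quarter, so I need to see whether anything downstream disturbs that ratio.

The gyroscope captures angular velocity, with 100 Hz sampling ample for this motion. It leaves trunk orientation unmeasured, so strictly I'm following the upper arm in space. Integration turns bias into slow drift, which differentiation removes. The accelerometer correction can admit some movement artefact, but a slow correction passes little at 2 Hz, and that part also shrinks with the movement.

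My main concern is that three differentiations could amplify noise enough to hide the difference. However, the first essentially undoes the integration, so gyroscope noise is only differentiated twice. Passing 0.05°/s of white noise through the integration and three five-point Savitzky–Golay derivatives gives me roughly 50°/s³. Smoothing separately from finite differencing could raise that to a few hundred. Noise adds in quadrature, so it would have to reach about 2,000°/s³ just to move the ratio from 0.75 to 0.77.

What does the filter leave behind? Each derivative stage loses about 1% at 2 Hz, or roughly 3% overall. Faster components, such as tool jolts, lose more, but the filter is linear and the timing is unchanged, so both conditions lose the same fraction. Taking the RMS and pairing the values preserves that proportion.

I therefore expect each man's assisted reading to be about 75% of his unassisted reading, roughly 5,100 versus 6,800°/s³ for the 2 Hz component. Faster movement components could raise both values, but under your assumption the 25% reduction will remain.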